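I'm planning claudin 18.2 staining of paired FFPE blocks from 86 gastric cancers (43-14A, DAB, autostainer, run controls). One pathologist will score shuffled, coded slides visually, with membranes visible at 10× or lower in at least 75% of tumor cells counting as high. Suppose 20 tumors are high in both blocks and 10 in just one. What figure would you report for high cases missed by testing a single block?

I need to settle the denominator first. Twenty tumors are high in both blocks and ten in just one, so 30 of the 86 are high in at least one block. If I pick one block without knowing its result, I always detect the 20 concordant tumors and have an even chance with each of the ten discordant ones. On average I find 25 and miss five. Ten out of 30 describes discordance among high cases, and it would be the miss rate only if I always picked the lower block.

Could inconsistent visual scoring have created those discordant pairs? A tumor near 75% could be called 70% on one slide and 80% on the other. But using one pathologist removes differences between observers, the magnification rule anchors intensity, and shuffled, coded slides keep drift or knowledge of the partner block from favoring either result. Some borderline error will remain. If two of the ten pairs were really high in both blocks, the estimate would fall from five in 30 to four in 30, which leaves the message intact. Most pairs would have to be scoring errors to overturn it, and that seems unlikely for a marker that is often patchy.

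I also have to remember that two blocks do not represent the whole tumor. Some of the other 56 cancers could have high regions elsewhere, so I would name the reference explicitly as high in either sampled block.

I would report that testing one randomly chosen block misses about 17% of the high cases identified with two blocks (an expected 5 of 30), giving a relative sensitivity of 83%. That is about 6% of all 86 tumors, and it lowers the proportion called high from 35% to 29%. I would list overall discordance separately as 10 of 86, or about 12%.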